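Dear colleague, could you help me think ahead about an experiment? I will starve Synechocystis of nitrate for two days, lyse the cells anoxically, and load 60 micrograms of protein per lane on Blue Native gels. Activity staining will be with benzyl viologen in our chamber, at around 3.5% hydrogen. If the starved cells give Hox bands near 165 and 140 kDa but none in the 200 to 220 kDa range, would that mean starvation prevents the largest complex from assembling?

No, because you should expect that same pattern from cells that assemble it normally. The strong Hox band near 210 kDa appears under pure hydrogen with either viologen, but not with benzyl viologen in gas like yours. Too little hydrogen is the likely reason, although load, extract or staining time could contribute.

Here is what I would do. Prepare starved and nitrate-fed extracts together and keep both away from air, since half an hour of shaking in air removes this band even from a pure-hydrogen stain. Run three identical sets of lanes with 1 mM DTT.

Stain the first set with 1 mM methyl viologen and the second with 1 mM benzyl viologen, both under 100% H2. Use sealed vessels and flush them somewhere safely vented. Stain the third with 1 mM benzyl viologen in your chamber for an equal time, which will show whether the gas matters.

If the starved sample gives the band under pure hydrogen, the complex is there. Pursue an assembly defect only if both dyes show it in fed cells and neither does in starved cells.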